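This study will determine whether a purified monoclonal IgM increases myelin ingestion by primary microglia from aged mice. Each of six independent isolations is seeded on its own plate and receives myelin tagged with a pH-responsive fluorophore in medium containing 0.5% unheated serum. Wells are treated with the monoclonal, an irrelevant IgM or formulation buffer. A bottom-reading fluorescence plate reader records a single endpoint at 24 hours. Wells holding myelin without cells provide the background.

The customary analysis would divide the monoclonal's signal by that of the irrelevant IgM. We will reserve that comparison for specificity, because irrelevant IgM can lower uptake at this time point. A hypothetical 20% reduction would give an inactive monoclonal an apparent 25% benefit.

Replicate wells will be background-corrected and averaged to give T (monoclonal), C (irrelevant IgM) and V (buffer). Each isolation will contribute ln(T/V), ln(C/V) and ln(T/C). Their means and 95% t intervals will be exponentiated and reported together.

The primary outcome is T/V. Ingestion will be declared increased only if its lower confidence limit exceeds 1. The increase will be declared antibody-specific only if the lower limit for T/C also exceeds 1. Success on T/C alone will be recorded as unproven stimulation, with C/V used to assess whether suppression accounts for it.

No fixed adjustment will be applied, since suppression has been described for just one control product in one laboratory and its mechanism is unknown. Any departure of C/V from 1 will prompt testing of another nonbinding IgM.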